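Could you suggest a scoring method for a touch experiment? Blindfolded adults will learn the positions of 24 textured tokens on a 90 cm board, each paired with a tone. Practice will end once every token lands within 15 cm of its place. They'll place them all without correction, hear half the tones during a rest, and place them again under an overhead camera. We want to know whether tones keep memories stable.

Start from how much room your practice rule leaves for being wrong. When a rough answer passes, people can settle on a private version of it. A prompt that says nothing about the correct answer probably revives that version, so measuring from the correct answer means measuring from somewhere the memory never was.

Imagine a token placed 12 cm to the left of its home. If it later wanders 5 cm toward the far edge, its error grows by just 1 cm. A tone that held it perfectly still would look nearly useless, even with baseline error subtracted, because distances carry no direction. Such offsets are known to last in visual tasks. I suspect they do for touch, but you'll need to check.

Have the camera record coordinates at both tests, and score how far each token's second placement lies from its first. Call that drift, and also score final error from the taught position. Remove likely guesses, such as baseline errors over two standard deviations above the person's mean, and match cued and uncued tokens on baseline error. Before separating conditions, confirm that most people's mean drift is smaller than their mean error, and fall back on error otherwise. If the check passes, test each person's uncued minus cued drift against zero across the group as your main result, and report accuracy beside it.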